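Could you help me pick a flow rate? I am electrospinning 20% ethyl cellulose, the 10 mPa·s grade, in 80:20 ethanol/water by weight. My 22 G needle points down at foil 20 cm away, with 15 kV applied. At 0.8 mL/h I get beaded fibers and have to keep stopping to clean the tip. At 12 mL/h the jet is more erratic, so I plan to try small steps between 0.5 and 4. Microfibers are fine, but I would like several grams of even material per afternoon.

Extend your sweep to 150 mL/h, and keep going even where the middle settings look bad. Your solution can settle into steady spinning at 100–150 mL/h, which small adjustments below 4 would never reveal. The faster stream probably carries liquid away before it can dry on the tip.

Put the rig in a fume hood, ground the foil, and confirm that your pump tolerates the back pressure. Then run 1, 10, 30, 60, 100, and 150 mL/h for ten minutes apiece. The cone should shrink and eventually disappear into the needle while a broad jet continues. Let it run. Although you might expect splatter, you should get porous, bead-free fibers around 6 μm wide, with better uniformity than you have now.

Vacuum-dry and weigh each sample, then inspect it by electron microscopy. Keep the quickest setting that gives a steady jet and separate, unbeaded fibers on repeated runs, since the window may differ on your equipment. Several grams could take well under an hour, although the mat will be more fragile.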